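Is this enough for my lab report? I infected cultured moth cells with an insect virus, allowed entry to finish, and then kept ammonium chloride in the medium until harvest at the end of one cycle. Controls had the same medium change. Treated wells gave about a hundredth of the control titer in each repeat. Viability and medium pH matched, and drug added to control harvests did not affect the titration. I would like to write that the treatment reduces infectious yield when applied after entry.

Yes, you can write that. Leaving a weak base on throughout causes trouble when the yield comes out normal and someone concludes that acidic compartments are unnecessary. That schedule can miss an effect that appears when the drug first arrives during rapid growth, so a negative result calls for a series of start times.

Your titer fell about a hundredfold. The schedule has already revealed inhibition, and you need no extra start times to report it.

Calculate log10(treated/control) for each independent repeat, then give the mean and its confidence interval. A hundredfold drop corresponds to -2. State the concentration, when you added it and when you harvested. Put the viability, medium pH and carryover controls beside the result, since they address the obvious alternative explanations.

Keep the claim as you have worded it. Saying that vesicle pH is responsible would take a measurement of that pH and an inhibitor that acts differently, such as bafilomycin. Your sentence concerns the effect of the treatment, which you measured directly.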